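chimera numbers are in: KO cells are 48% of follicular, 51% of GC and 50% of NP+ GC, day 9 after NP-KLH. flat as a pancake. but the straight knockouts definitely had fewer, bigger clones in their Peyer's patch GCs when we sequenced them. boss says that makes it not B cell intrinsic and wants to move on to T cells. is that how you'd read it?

Not yet. The chimera shows that KO cells enter and populate an early GC normally, but your phenotype was clonal diversity, and that 51% could be five clones or five hundred. Day 9 NP is also a short, clonally restricted response, whereas Peyer's patches reflect prolonged selection on diverse antigens. If your NP-KLH was heavily haptenated, dominance had little room to increase.

I'd sort KO and WT GC B cells from the Peyer's patches of four or five remaining chimeras, at least eight weeks after reconstitution, and sequence their BCRs. Compare clonality within each mouse, downsampled to equal cell numbers, since smaller samples give fewer clones.

- If only KO cells have fewer, bigger clones, the effect is B cell intrinsic.
- If both look normal, your boss's reading gains ground, although WT cells could be rescuing a B cell-derived signal.
- If both are narrow compared with WT:WT chimeras, KO haematopoietic cells are probably acting in trans.

Also check whether the original mice were cohoused littermates, because microbiota differences alone could explain that result. Even a real extrinsic effect could come from stroma, epithelium or myeloid cells as well as T cells.

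If the chimeras are gone, make 80:20 µMT:KO chimeras with µMT:WT controls, or use Mb1-Cre if you have a floxed allele. A parallel set using T cell-deficient marrow would test your boss's idea at the same time.

If you immunize again, pilot NP-OVA at about 3 and 9 NP per molecule, so OVA binders lead with one and NP binders with the other, and stain for both. If your gene restrains early dominance, its loss should widen each lead.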